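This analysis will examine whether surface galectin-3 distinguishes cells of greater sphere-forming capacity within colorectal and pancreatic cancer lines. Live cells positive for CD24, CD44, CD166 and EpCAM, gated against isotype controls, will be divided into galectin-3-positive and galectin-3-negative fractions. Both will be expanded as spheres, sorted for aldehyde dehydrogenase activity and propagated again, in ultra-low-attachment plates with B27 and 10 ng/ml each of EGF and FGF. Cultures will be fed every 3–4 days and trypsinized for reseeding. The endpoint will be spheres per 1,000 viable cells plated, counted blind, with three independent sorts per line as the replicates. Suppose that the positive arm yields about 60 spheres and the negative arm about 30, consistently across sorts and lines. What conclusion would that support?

Your assay descends from neurosphere culture, where reading each sphere as one founder depends on plating viable single cells that stay apart. Colorectal and pancreatic carcinoma cells are adhesive, and galectin-3 can cross-link surface glycoproteins, so I would consider whether aggregation contributes. To explain your result, it would have to create about 30 extra countable objects per 1,000 cells in the positive arm of every line. That is conceivable in crowded wells, but merging also reduces counts, and both arms are freshly trypsinized, which removes much of the surface protein, and plated alike. At the usual sparse density, I would not expect it to be the main explanation. It does limit how literally you can read the counts as clonal frequencies.

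The other concern is that the fractions may drift during two rounds of expansion, with negative cells gaining galectin-3 and positive cells losing it. Some drift is likely, but convergence would ordinarily shrink the difference. It would have mattered greatly for a null result, whereas it offers no good explanation for a twofold advantage in the same direction across independent sorts and lines. Your question is also whether the marker at sorting predicts later behaviour, which does not require it to persist. Restaining at final plating would show whether it does.

The result would support the conclusion that, within the CD24, CD44, CD166 and EpCAM-positive population of these lines, surface galectin-3 identifies cells whose aldehyde dehydrogenase-selected progeny have about twice the sphere-forming efficiency, 6% against 3%. This is enrichment, since the negative fraction also forms spheres. It would not establish that galectin-3 causes the difference or that the cells initiate tumours, and you would want single-cell wells before quoting those percentages as founder frequencies.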